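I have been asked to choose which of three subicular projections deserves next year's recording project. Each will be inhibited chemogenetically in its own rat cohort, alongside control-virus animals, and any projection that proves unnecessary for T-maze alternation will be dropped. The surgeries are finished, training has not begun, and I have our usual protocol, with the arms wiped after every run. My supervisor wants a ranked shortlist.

My shortlist depends on whether normal alternation really means spared memory. Inhibition is partial, and a rat with weakened spatial memory could still avoid the arm whose scratches and texture it just encountered. Wiping only tackles smell. I could discard the very projection we want.

So every cohort needs rotated trials as well as standard ones, with at least four ligand-free rotation sessions after ordinary training. I'll use a symmetrical plus maze, closed at north. While holding the rat between runs, I'll spin it a quarter or half turn, either way, on a balanced, unpredictable schedule. Then I'll close the new north arm, release from south as before, and reward the opposite room location. Delays will match across tasks, and test order will be counterbalanced.

For each projection, I'll estimate virus-by-drug effects in both tasks, provided controls handle rotation well. I'll call a projection spared only if Bayes factors favor no effect under rotation too. Ambiguous ones stay listed as unresolved.

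This approach has support from just one laboratory, and rotation may simply add difficulty. Direction also remains usable, so I won't promise that the winner carries landmark information.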